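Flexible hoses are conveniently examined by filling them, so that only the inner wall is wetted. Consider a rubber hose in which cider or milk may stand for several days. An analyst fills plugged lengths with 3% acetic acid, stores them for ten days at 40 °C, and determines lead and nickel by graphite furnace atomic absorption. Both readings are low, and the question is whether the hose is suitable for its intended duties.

Fill a second set of unused lengths with 50% ethanol, and assess each metal by the liquid that extracts more of it. Release is governed by the element, the rubber compound and the liquid, so neither the filling design nor the choice of spectrometer makes acid a dependable worst case. Certain compounds lose enough lead or nickel to ethanol to fail despite very low acid readings, and lead can differ by two orders of magnitude. Others lose several times more lead to acid, which is why both are required.

Match the bore, duration and temperature between sets, and include replicates. Incubate blanks of each liquid with the plug material. Because ethanol can alter instrument response, use matched standards and establish a quantification limit for each liquid. Then calculate, for every element:

Result for assessment = max(concentration in acid, concentration in ethanol).

Too few formulations have been examined to predict the harsher liquid from polymer type. The simulants also only approximate cider and milk, so an important failure should be verified in the beverage concerned.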